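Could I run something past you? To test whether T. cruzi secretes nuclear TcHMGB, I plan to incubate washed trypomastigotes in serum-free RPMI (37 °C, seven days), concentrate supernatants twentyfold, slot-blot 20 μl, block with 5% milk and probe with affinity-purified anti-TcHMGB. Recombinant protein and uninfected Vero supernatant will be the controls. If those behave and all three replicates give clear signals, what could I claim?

You could claim that TcHMGB immunoreactivity is present in the supernatant, but you couldn't call it secretion.

I'm thinking about what a week without serum at 37 °C does to trypomastigotes. They don't divide, and over that time many will die or change towards amastigote forms. Would enough protein leak to matter? Your 20 μl represents 400 μl of medium, so at, say, ten million parasites per ml, just 10% lysis puts the contents of roughly 400,000 cells in the slot. For a chromatin protein, that could easily give a clear signal. The recombinant protein shows that the antibody works, and the Vero supernatant checks host background, but neither detects parasite leakage, which would recur in all three replicates.

I'd cut the incubation to a few hours, measure membrane integrity, then spin gently and filter. Run a Western alongside a dilution series of parasite lysate, probing also for a non-secreted intracellular protein. If the fraction of TcHMGB released clearly exceeds both that marker's and the fraction of dead cells, you have a case for secretion.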